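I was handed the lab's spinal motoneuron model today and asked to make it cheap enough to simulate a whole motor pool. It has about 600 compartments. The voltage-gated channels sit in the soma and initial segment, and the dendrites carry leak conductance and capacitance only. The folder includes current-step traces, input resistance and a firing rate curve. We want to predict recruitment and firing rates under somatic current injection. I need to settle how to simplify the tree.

Most people would begin by merging branches while conserving axial resistance, then correcting for lost membrane area. Is there any reason not to here?

That procedure shortens the tree, which matters when firing depends on a dendritic spike generator some distance from the somatic one. Purkinje models can lose tonic firing that way, and pyramidal models can lose bursts. For those I would consider a long, thin, active coupling compartment. But these dendrites have only leak and capacitance. They cannot spike, so there is no dendritic generator to keep apart, and the ordinary reduction is appropriate.

I will retain the soma and initial segment and merge the branches into a few successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using its branches' radii and lengths. Next I will multiply dendritic capacitance and leak density by original dendritic area over reduced dendritic area. Once input resistance, charging time, threshold current and the firing rate curve agree with the full model, I can build the pool.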